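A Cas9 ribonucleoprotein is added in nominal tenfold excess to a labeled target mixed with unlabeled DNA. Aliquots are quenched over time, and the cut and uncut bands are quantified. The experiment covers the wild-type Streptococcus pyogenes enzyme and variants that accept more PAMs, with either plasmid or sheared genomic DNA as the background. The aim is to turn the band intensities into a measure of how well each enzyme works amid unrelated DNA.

Titrate each background separately, and extract both amplitude and rate from every curve. This follows from how product accumulates.

Suppose a fraction A of the target is cut with rate constant k. The cleaved fraction of total target then obeys dY/dt = k(A − Y), giving Y = A(1 − exp(−kt)). A resolvable slow population adds a second such term.

Competitor can lower either parameter. Dividing by the plateau leaves 1 − exp(−kt), so any effect on A vanishes. Yet A is where backgrounds can differ most. Around 0.6 mg/mL, both slow the wild-type fast phase severalfold, but sheared genomic DNA can also push A down to roughly one fifth. For relaxed variants, it can leave Y undetectable, so k cannot be estimated.

Mass cannot predict this, since it fixes total base pairs but neither sequence diversity nor the number of ends. Which of these matters remains unknown.

Therefore, premix target with each competitor at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, follow cleavage from seconds to two hours, and fit with A free. Compare enzymes where all yield product, and treat flat curves as detection limits.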